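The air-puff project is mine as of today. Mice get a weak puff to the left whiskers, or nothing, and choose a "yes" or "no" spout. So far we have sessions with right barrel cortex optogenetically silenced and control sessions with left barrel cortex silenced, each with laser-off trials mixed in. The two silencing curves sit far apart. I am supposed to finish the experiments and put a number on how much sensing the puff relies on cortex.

I cannot assume that the left hemisphere is neutral. Silencing it may encourage "yes" while silencing the right encourages "no", widening the gap without any sensory loss. Refitting these sessions will not settle that.

I need left, right and simultaneous bilateral silencing, with equal light per site, each compared with laser-off. Findings vary between labs, so I will check that false alarms and logistic intercepts shift oppositely on the two sides and return to baseline bilaterally. If so, the remaining bilateral drop in slope is my number, and it may be small.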